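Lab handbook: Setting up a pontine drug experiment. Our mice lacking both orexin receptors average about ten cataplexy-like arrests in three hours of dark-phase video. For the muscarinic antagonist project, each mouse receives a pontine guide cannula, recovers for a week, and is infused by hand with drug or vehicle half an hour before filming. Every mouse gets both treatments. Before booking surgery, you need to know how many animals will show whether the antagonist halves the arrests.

Most people would allow for surgery by assuming four or five arrests per session. That is far too generous, because cannulation plus a recent infusion can remove about 95% of arrests, leaving an antagonist almost nothing to suppress.

1. Assume 0.5 arrests per vehicle session, and also check 0.2 and 1. Most sessions will probably be empty.
2. Film pilot mice before surgery, after recovery without infusion, and after vehicle. The 95% figure has thin support, and these stages separate implant from infusion effects.
3. Calculate n = 7.85 × [1/m + 1/(Rm)] / (ln R)² for 80% power at two-sided 5%. Here m is each mouse's summed vehicle count and R is the rate ratio. Halving 0.5 takes about 100 mice.
4. Try raising the vehicle rate before proceeding, since low counts reveal only large increases. Habituation, longer recovery and remote infusion are unproven options.
5. Recalculate with your measured rate and confirm by negative binomial simulation, because session variability increases the requirement.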